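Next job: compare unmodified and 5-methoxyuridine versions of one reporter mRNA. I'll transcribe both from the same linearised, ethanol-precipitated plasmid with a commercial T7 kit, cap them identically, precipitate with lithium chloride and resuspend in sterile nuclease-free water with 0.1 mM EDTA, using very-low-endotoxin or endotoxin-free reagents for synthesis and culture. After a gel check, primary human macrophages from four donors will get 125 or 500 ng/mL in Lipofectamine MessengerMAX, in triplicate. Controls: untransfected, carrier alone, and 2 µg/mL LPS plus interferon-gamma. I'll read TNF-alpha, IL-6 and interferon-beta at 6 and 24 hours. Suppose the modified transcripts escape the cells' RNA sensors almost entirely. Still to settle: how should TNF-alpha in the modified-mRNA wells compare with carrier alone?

If the modified RNA escapes sensing, any TNF-alpha above carrier alone must come from something accompanying it. Endotoxin is the obvious candidate, since the plasmid and enzymes come from bacteria, ethanol precipitation does not reliably remove it, and macrophages can respond to roughly 10 to 100 pg/mL. However, reaching 10 pg/mL at the top RNA dose would require 20 pg per microgram of RNA. Transcription typically yields tens of micrograms or more per microgram of template, lithium chloride precipitation leaves much of the protein and DNA behind, and the reagents start very low in endotoxin. Carryover at that level is unlikely.

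The polymerase and capping steps can also leave double-stranded by-products and uncapped triphosphate ends, which lithium chloride will not remove and a routine gel will not exclude. These act through RNA sensors, though, and carry the same modified uridine, so near-complete escape leaves them little room to contribute. Any residual activity would probably show most clearly as interferon-beta at 500 ng/mL.

The remaining materials could in principle stress the cells. The EDTA falls to roughly a micromolar or less in culture, against around a millimolar of divalent cations. Lithium and ethanol from a washed pellet are diluted far below active concentrations. MessengerMAX can cause mild stress or cytokine release, but the carrier control captures this when the lipid dose is matched. Empty and loaded particles differ somewhat, though hardly enough to create a strong TNF-alpha response by themselves.

TNF-alpha in the modified-mRNA wells should therefore be about the same as with carrier alone at both doses and both times, with at most a small rise at the higher dose. It should lie well below LPS plus interferon-gamma, and below the unmodified transcript wherever that provokes a response.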